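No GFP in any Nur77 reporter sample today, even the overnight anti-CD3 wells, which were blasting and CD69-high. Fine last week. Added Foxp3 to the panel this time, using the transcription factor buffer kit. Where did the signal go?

The Foxp3 buffer almost certainly cost you the signal. The Nur77 reporter makes soluble cytoplasmic GFP, and transcription factor kits permeabilise while fixing only lightly, so much of it washes out and the remainder fluoresces poorly. Your blasting, CD69-high cells show that the stimulation worked.

To confirm, split a stimulated well and run it unfixed, kit-treated, and prefixed before the kit. Bright GFP in live cells that disappears with the kit settles it. If the live cells are dark too, check the 488 nm laser, detector settings and compensation, then the mouse's genotype.

These are the fixes, in the order I'd try them:

- Prefix to hold the GFP in place. After viability and surface staining, use 2% methanol-free formaldehyde in PBS for 15 to 20 minutes at room temperature, wash, and continue with the kit. Prefixing can dim Foxp3, so compare 1% and 2%, and extend the Foxp3 stain to overnight at 4°C if needed.
- If GFP is still weak, add an Alexa Fluor 488 anti-GFP antibody alongside anti-Foxp3. It boosts retained protein in the same channel, but works best with prefixation because it cannot recover what has leaked out.
- If you need to resolve small differences, such as tonic signalling, keep the cells unfixed and identify Tregs as CD4-positive, CD25-high and CD127-low. This is unreliable after stimulation, when conventional cells look similar, so a Foxp3-RFP cross is better for long-term work.
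- You could also stain endogenous Nur77, which works with the kit. It peaks about two to four hours after stimulation and is less sensitive than the reporter.

Include reporter-negative cells processed identically, since fixation changes autofluorescence, and use unstimulated Tregs as a sensitivity check, because they should be brighter than conventional CD4 cells.

Today's GFP is probably unrecoverable, although the other markers should be usable. If any cells are still in culture, run them live today.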